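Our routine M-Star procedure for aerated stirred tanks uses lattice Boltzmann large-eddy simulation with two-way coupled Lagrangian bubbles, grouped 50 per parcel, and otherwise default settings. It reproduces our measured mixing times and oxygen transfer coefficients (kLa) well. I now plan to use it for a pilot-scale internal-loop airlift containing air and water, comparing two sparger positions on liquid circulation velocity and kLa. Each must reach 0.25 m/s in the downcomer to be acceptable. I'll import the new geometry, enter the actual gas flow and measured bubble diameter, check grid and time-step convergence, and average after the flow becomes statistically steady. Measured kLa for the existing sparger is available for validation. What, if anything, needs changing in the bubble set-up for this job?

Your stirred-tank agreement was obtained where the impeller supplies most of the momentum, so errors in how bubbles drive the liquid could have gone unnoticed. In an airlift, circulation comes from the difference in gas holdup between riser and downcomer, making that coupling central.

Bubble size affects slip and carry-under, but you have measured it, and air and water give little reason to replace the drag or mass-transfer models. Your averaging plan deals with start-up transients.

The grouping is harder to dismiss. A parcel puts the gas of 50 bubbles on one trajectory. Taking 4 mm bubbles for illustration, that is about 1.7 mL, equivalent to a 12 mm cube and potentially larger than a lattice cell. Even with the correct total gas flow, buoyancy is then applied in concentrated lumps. With thousands of parcels, that unevenness may largely average out. The loop responds chiefly to the total push, so I need to know whether each parcel passes on the force of all 50 bubbles. A solver could count their full volume and area while softening the force to keep a single cell stable.

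What M-Star does is a finding from numerical experiments, with little evidence behind it so far, and could not be inferred from your description. Its default has been to multiply one bubble's force by the parcel count raised to a third-law coupling exponent of 0.5. Fifty bubbles then push like about seven, which tends to roughly halve airlift circulation. Meanwhile kLa can barely move, because slower circulation retains gas longer and adds area. Your validation could therefore pass while an adequate sparger failed the 0.25 m/s limit, and grid refinement would not restore the missing force.

I would look up that exponent in your version and set it to 1 for both positions, keeping 50 bubbles per parcel. Compare downcomer velocity with one individually tracked run of the existing sparger to confirm the correction. Also watch for local gas fractions above one or an unstable surface, although full coupling is mainly troublesome at industrial scale.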